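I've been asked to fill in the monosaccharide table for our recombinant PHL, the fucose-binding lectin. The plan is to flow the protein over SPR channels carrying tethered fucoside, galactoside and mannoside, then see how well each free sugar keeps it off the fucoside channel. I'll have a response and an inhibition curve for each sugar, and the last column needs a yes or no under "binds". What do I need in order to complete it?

An SPR response arises when a sugar fits with its tether attached, and inhibition arises when it occupies the fucose sites. Galactose will fail both tests, because PHL holds it in separate pockets that bury the anomeric oxygen, where the tether goes. Yet free galactose binds about as tightly as fucose, with a Kd near a millimolar. Mannose competes just as poorly and really is weak, so my curves can't separate the two.

That last column therefore needs isothermal titration calorimetry. I'll start with 50 µM PHL at 25°C and make twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusting to end severalfold above Kd. Fucose will be my positive control, and I'll subtract sugar-into-buffer heats. Where stoichiometry won't fit, I'll fix it at several plausible values and check that Kd holds steady. Flat runs get repeated at another temperature, since binding can give little heat.

I'll replace each yes or no with a Kd, or, after two flat runs, with "no detectable binding" and the range tested.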